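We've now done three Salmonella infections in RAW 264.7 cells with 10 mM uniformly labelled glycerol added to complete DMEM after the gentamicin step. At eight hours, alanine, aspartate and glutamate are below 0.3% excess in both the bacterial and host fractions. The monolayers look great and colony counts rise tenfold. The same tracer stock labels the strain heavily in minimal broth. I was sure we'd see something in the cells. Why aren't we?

Most likely the glucose in complete DMEM, usually 25 mM, is keeping the tracer from reaching the bacteria. With the host also unlabelled, you can't yet tell whether Salmonella uses glycerol. Your broth result validates the tracer, but not its delivery.

I'd consider these causes in order:

1. Glucose may block host glycerol uptake, besides diluting the label and suppressing bacterial use. Even 2.5 mM can prevent labelling in J774A.1 macrophages, though RAW cells may differ. Grow the cells with glucose, then wash and switch at infection to glucose-free medium with 20 mM labelled glycerol, 2 mM glutamine and dialysed serum. Keep the gentamicin steps glucose-free and harvest at about six hours, as RAW cells tolerate prolonged withdrawal poorly.
2. The macrophages may take up or phosphorylate little glycerol even without glucose. Labelled glycerol 3-phosphate would show that both steps work.
3. If you analysed hydrolysates, old protein masks new host labelling, and host debris dilutes the bacterial fraction. Measure free host metabolites, and use diaminopimelate as a bacteria-specific readout.

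Before another infection, label uninfected cells at 25, 5, 1 and 0 mM glucose and measure glycerol 3-phosphate, lactate and free alanine. Enrichment that rises as glucose falls supports glucose interference, while none even in glycerol 3-phosphate at zero glucose suggests poor entry or phosphorylation.

Then infect without glucose, checking viability and colony counts against a glucose-fed infection. Do this even if the host stays unlabelled, since Salmonella can use glycerol directly. A parallel 13C glucose well is a positive control for the workup, but if glycerol labels neither fraction, delivery remains in doubt. Withdrawal may increase reliance on glycerol, so any labelling won't quantify its contribution in complete DMEM.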